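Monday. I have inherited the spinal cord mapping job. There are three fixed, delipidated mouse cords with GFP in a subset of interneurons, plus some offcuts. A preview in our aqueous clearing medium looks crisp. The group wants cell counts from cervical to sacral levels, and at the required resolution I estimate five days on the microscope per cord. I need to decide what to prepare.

If I start at the neck, the sacral end will wait five days at room temperature. GFP fades even unlit, so I could mistake dim cells for missing ones. Turning down the laser only addresses bleaching.

I will therefore add EDTP, sold as Quadrol, which brightens GFP and slows both losses. My mixture, by weight, will be 1% EDTP, 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine in water. I won't go higher, since extra EDTP can alter tissue size.

After checking the refractive index, I will soak the cords in darkness at 25 °C, with daily changes, until transparent. The same mixture goes into the 2% agarose and the chamber, or the additive would wash out.

Evidence over this many days is largely qualitative, so the offcuts go first. I will run them through my schedule with and without EDTP, adding a pH-matched control because it is alkaline. For the real cords, I will keep exposure low and finish by revisiting the first cervical tile.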